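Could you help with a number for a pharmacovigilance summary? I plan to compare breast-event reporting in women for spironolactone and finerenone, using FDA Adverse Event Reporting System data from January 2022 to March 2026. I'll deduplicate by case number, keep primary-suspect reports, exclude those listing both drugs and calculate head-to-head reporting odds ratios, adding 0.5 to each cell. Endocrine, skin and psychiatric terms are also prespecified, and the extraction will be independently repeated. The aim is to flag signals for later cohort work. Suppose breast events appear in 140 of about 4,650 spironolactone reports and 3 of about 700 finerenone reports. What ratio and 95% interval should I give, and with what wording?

I'll start with the table, which has 140 reports with breast events and 4,510 without for spironolactone, against 3 and 697 for finerenone. Adding 0.5 gives (140.5/4,510.5)/(3.5/697.5), or 6.2. The standard error of the log ratio is 0.54, so the interval is about 2.1 to 18.0.

This method grew up on large spontaneous-report databases, where it relies on adequate counts and a broadly comparable background. Do I have enough counts? The three finerenone cases supply almost all the variance, but the interval reflects that. Even doubling them would leave a ratio near 3.3 with a lower limit above one, so sparseness limits precision without removing the signal.

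Comparability gives me more pause. Spironolactone reports include younger women treated for acne or hirsutism, while finerenone users are mostly older, with diabetic kidney disease. Younger women report more breast symptoms, and a well-known side effect attracts reports. Finerenone's many potassium and renal reports could also dilute its breast-event share. Together these could change the ratio appreciably, but they would need to produce about a twofold distortion to bring the lower limit to one, and sixfold to explain the whole estimate. I doubt they explain it all, since spironolactone acts at androgen and progesterone receptors, which finerenone largely spares. Separating those contributions is the job of your cohort study.

I would therefore give 6.2 and write: "Among reports in women, breast events were reported disproportionately more often with spironolactone than with finerenone (140/4,650 versus 3/700; reporting odds ratio 6.2, 95% CI 2.1–18.0, with 0.5 added to each cell). This hypothesis-generating signal rests on three finerenone cases, is unadjusted for age and indication, and does not estimate incidence or relative risk." Recalculate once you have the exact denominators.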